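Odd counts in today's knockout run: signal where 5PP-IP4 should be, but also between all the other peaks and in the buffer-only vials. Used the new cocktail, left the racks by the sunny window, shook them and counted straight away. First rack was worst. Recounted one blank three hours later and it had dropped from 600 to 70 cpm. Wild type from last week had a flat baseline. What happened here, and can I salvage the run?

This is almost certainly luminescence in the vials, and you should be able to salvage the run. Sunlight excites the cocktail and plastic, and freshly mixing cocktail with buffer can add chemiluminescence. Both fade, which explains the bad first rack and the blank falling from 600 to 70 cpm. Tritium contamination wouldn't fade like that.

Leave the capped vials in the dark at counter temperature overnight, then count a few blanks twice, an hour apart. If they are stable at your usual background, recount the whole run without shaking. Otherwise, give them another day. Use the counter's luminescence correction if it has one. Don't subtract a blank from today's numbers, because the background changed during counting.

Check for cloudiness or two layers too, especially in the late, high-phosphate fractions. If the new cocktail can't hold that much salt, you will undercount, so add more until they clear and let them rest again.

Judge 5PP-IP4 only from the recount, where a real peak will persist above its neighbors. If this is a complete IP6K knockout in mammalian cells and IP7 and IP8 are gone, a small remnant there may be a co-eluting species and need not mean surviving kinase activity.

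Before the next run, prepare buffer blanks with each cocktail, keeping one set dark and one by the window. If only the window set reads high, storing racks in a cupboard solves it. If the new cocktail reads high even in darkness, rest vials overnight routinely or return to the old one.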